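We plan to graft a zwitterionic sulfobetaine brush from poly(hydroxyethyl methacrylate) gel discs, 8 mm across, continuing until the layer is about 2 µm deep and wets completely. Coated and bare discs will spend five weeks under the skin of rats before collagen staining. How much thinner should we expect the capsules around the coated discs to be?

You have picked a very heavy dose of a good thing, with nothing lighter for comparison. Benefits often peak and then decline as side effects accumulate. When lysine hydrochloride quenches glutaraldehyde, a large excess actually slows the coloured product's appearance, probably because of the accompanying salt.

Your excess is polymer, and its side effect could be roughness. The capsules might be thicker, making sulfobetaine look harmful. That is only a suspicion for your materials and site.

On poly(vinyl alcohol) in the mouse peritoneum, however, micrometre phosphorylcholine brushes can provoke much more fibrosis than bare gel despite perfect wetting, probably through roughening. Smooth brushes of about ten units can prevent encapsulation while hardly shifting the contact angle. Add a group grown with one part sacrificial initiator to ten of monomer. Confirm grafting chemically, measure the roughness of all three surfaces, and compare their capsules.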